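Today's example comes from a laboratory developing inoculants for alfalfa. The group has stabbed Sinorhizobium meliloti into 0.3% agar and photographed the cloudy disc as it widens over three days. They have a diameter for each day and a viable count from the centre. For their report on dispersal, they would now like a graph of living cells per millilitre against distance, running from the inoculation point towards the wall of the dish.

A disc like this appears where swimming and division have produced enough cells to scatter noticeable light. Its boundary tells you where you stop seeing bacteria, and there may be many beyond it.

You might assign that boundary a broth turbidity threshold and draw an exponential tail. For another rhizobium, Bradyrhizobium diazoefficiens, that can fall 100-fold short. Its clear agar can carry around 10⁷ CFU/ml at 4 mm out, and 10⁸ between colonies. Hazy agar and swimmers travelling ahead may both contribute. We cannot transfer those numbers to Sinorhizobium, so we measure.

Take samples at known distances, moving inward to the centre, and extend your pilot far enough to reach the detection limit. Your blank comes from an uninoculated dish. Put 100 µl of agar in 900 µl of diluent, vortex for 30 seconds, shake for 10 minutes and vortex again. Plate triplicate 20 µl drops at total dilutions from 10⁻² to 10⁻⁶, or to 10⁻⁸ for cloudy samples. When colonies appear, divide their number by (0.02 × total dilution), and plot those values against distance.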